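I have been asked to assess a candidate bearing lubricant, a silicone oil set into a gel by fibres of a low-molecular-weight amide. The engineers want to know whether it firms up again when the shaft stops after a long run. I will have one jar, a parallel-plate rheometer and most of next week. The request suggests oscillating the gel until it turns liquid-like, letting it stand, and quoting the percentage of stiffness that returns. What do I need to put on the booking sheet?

I should book recovery runs at two amplitudes, one modest and one punishing. Gels of this family can liquefy at 100% strain and come back almost entirely, yet show only around a tenth of their starting G′ after a long spell at 700%. If I stop as soon as I have made it flow, I risk handing the engineers a figure that is nearly tenfold too generous, and a bearing is hardly gentle service.

First I need an amplitude sweep, 0.01% to 1000% at 1 Hz. That gives me a linear strain for monitoring, probably somewhere in 0.01–0.1%. It also gives me the crossover, but I won't predict anything from that, because a gel with a high crossover can still heal badly.

Then come four fresh loadings, two for 100% and two for the harsh condition. I'll ask the engineers what deformation they expect, and begin with 700% if they can't say. On each loading I'll record G′ before any breaking. I'll try three cycles of 10 minutes at the large strain and 50 minutes at the monitoring strain, all at 1 Hz. The clock and monitoring strain stay the same for all four, which makes twelve hours of cycling.

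Each result will be 100 × G′ at the end of the rest / G′ before the first break. I must keep that original denominator throughout, or a steady slide over repeated starts and stops will look harmless.

I'll watch the edge during every run. Should the harsh recovery come out much lower, I'll repeat it on roughened plates or at a second gap. I will call it a property of the lubricant only if a similar drop appears again with the edge sound.

I'm booking three days, including one for those repeats, and the engineers will get both percentages with the strains and timings beside them.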